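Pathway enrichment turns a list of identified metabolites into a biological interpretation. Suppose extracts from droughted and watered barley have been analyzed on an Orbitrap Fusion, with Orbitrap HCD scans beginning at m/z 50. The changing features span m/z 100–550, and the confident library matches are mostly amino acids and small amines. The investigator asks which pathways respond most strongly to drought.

Enrichment inherits any bias in identification. On a Fusion, fragments heavier than about five times the first mass are underdetected. Thus 50, a sound Q Exactive setting, can cost identifications above m/z 250 and hide pathways containing larger metabolites.

Because experience varies between laboratories, first check whether a heavy standard's large fragments strengthen when only the start changes to 85. If they do, reacquire from 85, covering up to roughly 425, and gather lighter fragments separately from 50 for small precursors. Repeat the library search before ranking pathways.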